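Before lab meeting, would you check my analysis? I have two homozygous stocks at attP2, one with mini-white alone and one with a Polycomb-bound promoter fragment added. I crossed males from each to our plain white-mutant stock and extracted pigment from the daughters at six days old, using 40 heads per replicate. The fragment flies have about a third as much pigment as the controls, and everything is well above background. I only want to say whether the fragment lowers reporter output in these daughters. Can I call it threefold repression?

Your cross to a stock without the transgene means that every daughter carries exactly one reporter copy. You are comparing heterozygotes with heterozygotes at the same site, so your simple ratio is appropriate.

Extra normalization is needed when people compare one-copy and two-copy flies to measure pairing-sensitive silencing. Mini-white alone can rise much more than twofold in homozygotes, and assuming a doubling can then mask silencing. Your measured flies include no transgene homozygotes, and your claim makes no assumption about a second copy.

Go ahead as planned. Subtract the blank, average the independent extracts for each cross, and divide the control mean by the fragment mean. That gives a repression index of about 3. Calculate a confidence interval that reflects variation in both groups, and show the individual readings on your slide.

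Provided the interval lies above 1, you can say that the fragment reduces adult eye pigment about threefold in heterozygous females at attP2. You need no further crosses to support that statement.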